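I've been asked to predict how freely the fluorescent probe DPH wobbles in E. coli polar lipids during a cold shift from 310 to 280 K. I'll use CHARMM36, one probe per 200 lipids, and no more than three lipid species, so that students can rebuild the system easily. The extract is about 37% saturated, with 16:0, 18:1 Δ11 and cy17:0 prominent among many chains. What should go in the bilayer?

Three components will have to reproduce a property that belongs to a whole crowd. Picking by abundance is tempting, but the winners needn't have the crowd's average makeup. They are also more alike, which probably helps them settle into orderly arrays as thermal motion fades.

Here, typical lipids with palmitoyl at sn-1 would give me 50% saturation, and I'd lose minor chains such as short 16:1 Δ9. DPH reports on the tails around it, so any excess order at 280 K would confine it, and I'd overstate the effect of chilling.

The commonest native chains can therefore be a poor choice. I need to preserve the saturated fraction, even through a lipid with no saturated tail, and offset the lost variety with non-native oleoyl, whose Δ9 kink is closer to mid-chain than Δ11. I'll start from 72% POPE, 23% di-cy17:0 PG, and 5% cardiolipin with two palmitoyls, one oleoyl and one cy17:0. That comes to 39% saturated.

Since other groups have had mixed results, I'll test it without probe against the full composition at several temperatures, with microsecond replicates at 280 K. DPH goes in once area, thickness and trans fraction track the reference, allowing about 0.02 nm of extra thickness in the cold.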